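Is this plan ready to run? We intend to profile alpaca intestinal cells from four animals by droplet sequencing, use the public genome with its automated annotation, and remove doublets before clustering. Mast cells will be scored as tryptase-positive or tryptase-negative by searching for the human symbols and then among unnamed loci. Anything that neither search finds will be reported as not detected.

Your two searches cover genes with the right name and genes with no name. They leave out genes with the wrong name. Automated annotation can attach a perfectly respectable symbol to an unrelated locus, whose counts then escape both searches.

If that has happened to alpaca tryptase, you would report tryptase-negative mast cells with the transcript sitting in your matrix. I don't know that it has, but in the horse EquCab3.0 annotation tryptase does appear to be listed as RET. An alpaca error, if there is one, could involve quite another symbol.

Add one check before running the plan. Define mast cells without tryptase, using MS4A2, FCER1A, LTC4S, HPGDS and GATA2. If your searches fail, rank that cluster's markers by fold change and pull the reference proteins for any that seem out of place. Align them with human tryptases, seeking a close match of around 275 residues with the catalytic histidine, aspartate and serine conserved. Other serine proteases share that triad, so the overall homology matters too. If a candidate qualifies and is expressed with MS4A2 and FCER1A, score it as probable tryptase and give its annotated symbol alongside.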